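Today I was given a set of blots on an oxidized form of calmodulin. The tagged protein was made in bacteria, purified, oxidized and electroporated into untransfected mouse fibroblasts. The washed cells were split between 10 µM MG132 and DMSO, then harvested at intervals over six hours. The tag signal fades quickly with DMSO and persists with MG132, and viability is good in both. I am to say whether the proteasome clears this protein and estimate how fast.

My first thought is whether the drug could have changed the supply of protein. That matters when cells express a transgene, since a long, heavy dose of MG132 can reduce its mRNA even under a constitutive promoter, leaving less protein in cells and medium. These fibroblasts, though, received finished protein. They have no construct and no tagged transcript, and both arms came from one electroporated pool. There is no synthesis for the drug to suppress, so I can read the time courses directly.

I will quantify the tag within the linear range, correct for loading, and express each point as a fraction of time zero. I will then fit fraction remaining = exp(−kt) for each arm and report the half-life as ln(2)/k. If the treated curve barely declines, I will simply say that its half-life exceeds the six hours observed.

Persistence in healthy, treated cells supports proteasomal clearance, and I will write it up that way. I will suggest the routine epoxomicin repeat, because MG132 is not fully selective.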